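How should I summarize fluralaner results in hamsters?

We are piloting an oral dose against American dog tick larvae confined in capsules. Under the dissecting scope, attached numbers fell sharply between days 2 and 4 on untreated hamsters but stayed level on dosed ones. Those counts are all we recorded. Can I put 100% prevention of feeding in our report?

**Best answer:** No. Write that there was no net detachment and that completed feeding was not measured. Larvae can feed and leave without ever being seen, while dead ones stay anchored and latecomers fill the gaps. Level counts can therefore conceal survivors and flatter the drug.

For an efficacy figure, rerun with about ten hamsters per group and 40 larvae apiece. Cage them singly on wire over water, and collect fallen ticks twice a day from infestation through day 4, or longer if any are still feeding. Divide the difference between control and treated mean replete counts by the control mean, then multiply by 100. Repeat with molted nymphs about eight weeks later.

List the results by hamster alongside plasma fluralaner, since one badly dosed animal may explain every survivor. Make sure all controls yield replete larvae, and compare how many applied ticks went missing in each group.

The size of the error is uncertain for your species and drug. Keeping both kinds of count in the rerun will let you check it.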